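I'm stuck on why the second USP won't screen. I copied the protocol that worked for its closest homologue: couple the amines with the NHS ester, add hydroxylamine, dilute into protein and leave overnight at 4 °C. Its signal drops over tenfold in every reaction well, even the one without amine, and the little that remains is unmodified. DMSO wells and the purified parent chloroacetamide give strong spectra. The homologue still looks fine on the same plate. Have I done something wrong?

Probably not. My first suspect is the hydroxylamine quench, so try leaving it out. It can cost a protein its MS signal even when a close homologue tolerates it, perhaps through unfolding or precipitation, though the mechanism is uncertain. The amine-free well rules out the library products, and the purified parent shows that this USP tolerates that compound overnight.

Next come a pH shift if you use the hydrochloride, incompletely quenched ester, leftover base and the quenched excess ester. Hydroxylamine converts that ester to a small hydroxamic acid that still carries the chloroacetyl group, and could alkylate cysteines or disturb the structural zinc many USPs have. Unmodified survivors don't exclude this, since damaged protein may drop out.

To separate them, incubate the protein overnight with DMSO, hydroxylamine, NHS, base, and unquenched and quenched amine-free blanks individually, at their screening concentrations. Check the pH of each. Spin the samples and run supernatant and pellet on a gel alongside the MS. If the protein is still soluble but the signal is low, try desalting before injection.

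If the unquenched blank gives strong, mostly unmodified protein, screen unquenched. Leftover ester can acylate protein, adding 76 Da each time, so keep amine-free wells, reject compounds that label more than once and confirm hits with purified material. Don't judge selectivity against the homologue's quenched screen, since the conditions differ.

If that background is heavy, cut the ester to about 1.1 equivalents, remove it with an amine scavenger resin, or test ethanolamine or Tris as the quench. If it's pH, strengthen the buffer. Failing that, try fivefold less mixture for two to four hours. Before rescreening, spike the parent into the new blank and confirm that it behaves as it does alone.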